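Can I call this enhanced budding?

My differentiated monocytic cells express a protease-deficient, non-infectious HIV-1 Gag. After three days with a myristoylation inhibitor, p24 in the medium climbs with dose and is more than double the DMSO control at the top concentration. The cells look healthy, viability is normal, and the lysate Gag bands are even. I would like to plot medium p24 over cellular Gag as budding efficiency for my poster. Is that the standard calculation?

Best answer: That ratio could point the wrong way. ELISA also counts soluble Gag, which apparently leaves cells when lack of myristate prevents assembly. Total p24 can roughly triple while particles become undetectable.

Clear your medium (3,000 g, 10 minutes), keep some for ELISA, and pellet the rest through 20% sucrose (about 120,000 g, one hour, 4°C). Blot equal shares of the pellets and compare each with DMSO. Weaker bands alongside your steady lysates indicate blocked assembly. Soluble release remains an inference until you test the layer above the cushion.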